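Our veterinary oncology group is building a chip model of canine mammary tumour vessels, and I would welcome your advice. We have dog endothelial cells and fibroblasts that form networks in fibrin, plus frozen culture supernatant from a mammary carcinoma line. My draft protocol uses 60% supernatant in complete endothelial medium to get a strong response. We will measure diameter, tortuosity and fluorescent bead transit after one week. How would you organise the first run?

Bring the supernatant down to about a third, and select the final proportion by whether tracer crosses the chip. At 60%, you may strengthen tumour marker expression while driving so much sprouting and dilation that beads have no dependable route through. This guidance comes from qualitative experience with one colorectal line, so dog cells need their own check.

Set up one-sixth, one-quarter and one-third, alongside untreated chips and controls containing matching medium that has never met tumour cells. Start those mixtures two days after seeding, correcting for the dilution of supplements.

For your default schedule, stop adding VEGF and FGF to every group after the first 24 hours, because that is how one-third has worked. Keep both factors in a parallel set of untreated and one-third chips. Some laboratories obtain good unconditioned perfusion that way, and your cells might prefer it.

Each day, reset the reservoirs to a 10 mm difference in the opposite direction. After a week, load 70 kDa dextran ahead of the beads. Adopt a condition with reproducible filling, attached gel and clearly altered vessels.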